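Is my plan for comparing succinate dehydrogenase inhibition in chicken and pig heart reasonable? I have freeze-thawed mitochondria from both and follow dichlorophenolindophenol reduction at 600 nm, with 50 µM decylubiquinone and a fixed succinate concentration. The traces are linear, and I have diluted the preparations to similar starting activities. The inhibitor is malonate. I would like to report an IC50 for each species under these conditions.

Yes, go ahead with that assay. It can mislead when an inhibitor occupies the enzyme's quinone site, as carboxamide fungicides do. Decylubiquinone then competes with the compound and makes it seem weaker, which is a reason to use a cytochrome c readout running on the membrane's own quinone.

Your inhibitor is malonate, which binds at the succinate site. Decylubiquinone does not compete for that site, so changing assays would only make your measurement depend on complex III as well.

Activate both preparations with succinate in the same way, then measure initial rates over a malonate range that runs from almost no inhibition to nearly complete inhibition. Subtract the background dye reduction remaining at saturating malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the uninhibited rate, [I] is the malonate concentration and h is the slope. Repeat with independent preparations.

Keep succinate identical throughout and state its concentration beside your IC50s, because succinate does compete with malonate. Your decylubiquinone can stay as it is.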